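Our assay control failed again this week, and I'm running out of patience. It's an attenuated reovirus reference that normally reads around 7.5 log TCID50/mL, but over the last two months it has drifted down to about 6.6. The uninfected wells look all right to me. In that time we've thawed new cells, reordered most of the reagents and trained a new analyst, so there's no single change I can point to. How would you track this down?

My first bet is the new cells, followed by the serum. Healthy uninfected wells don't show that cells are still sensitive, and reovirus CPE develops slowly enough that a small delay loses the last positive dilution.

Start by plotting the titers against thaw date, passage, reagent lots and analyst. A step suggests a lot or person, while a steady slide suggests cell passage or reference storage. I'd rank the suspects this way:

- The cells may be less permissive, too dense or carrying mycoplasma. Test for it, thaw a vial from the bank that last gave 7.5, and check seeding counts.
- The new serum may inhibit infection. Compare it with the old lot or another supplier's. If your method includes trypsin or chymotrypsin, check that lot too, and rinse away residual serum.
- The analyst may be missing faint CPE or diluting differently. Have two people score the same plates blind, then watch a dilution series for mixing and tip changes.
- The reference may have deteriorated. Reovirus is hardy, so this is less likely, but try an untouched aliquot from another freezer and review the temperature logs.

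For the next run, have your experienced analyst make one dilution series and plate it on current and earlier cells, each with current and old (or alternative) reagents. On the current setup, add a series made by the new analyst and one from the untouched aliquot. Use triplicate plates, which should readily reveal a 0.9 log gap, and see which swap restores the titer. Give thawed cells two or three passages first.

Read on the usual day and again two or three days later. If the titer catches up, slow CPE points to cells or medium. If everything stays low, immunostain the endpoint wells for missed infection and have another lab titrate the reference.

Meanwhile, keep the acceptance limits, hold results from failed runs, and review those that narrowly passed. Once it's fixed, reserve plenty of that serum lot.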